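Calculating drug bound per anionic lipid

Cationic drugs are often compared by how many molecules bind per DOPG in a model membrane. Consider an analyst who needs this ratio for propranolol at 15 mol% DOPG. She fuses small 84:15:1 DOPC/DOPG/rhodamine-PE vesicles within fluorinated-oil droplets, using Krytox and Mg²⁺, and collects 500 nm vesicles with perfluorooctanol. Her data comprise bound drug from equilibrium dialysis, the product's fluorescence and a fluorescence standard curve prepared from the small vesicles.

The tempting calculation reads total lipid from the curve and takes 15% of it. However, fusion and release are selective: DOPC and rhodamine-PE are recovered about one third as efficiently as DOPG. The dye therefore undercounts DOPG, inflating drug bound per DOPG roughly threefold. Moreover, the membrane contains around 35% DOPG, so repairing the denominator still gives an answer for the wrong surface. The vesicles must be remade as follows.

1. Secure efficient fusion. Combine 5.4 mM lipid and 20 mM Mg²⁺ with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Homogenize for three minutes at about 29,000 rpm, then release.
2. Inspect the sizes. A peak under 200 nm suggests unfused vesicles, often from too little Krytox and Mg²⁺ or too much lipid. At 13,000 rpm, reduce lipid to about 3 mM.
3. Determine retention, on which everything else depends. Run the pilot product and its input by LC-MS with internal standards. Divide each lipid's standardized output signal by its input signal, then by the same quotient for DOPG, giving rᵢ.
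4. Convert targets tᵢ to inputs using xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Provisional retentions of one third for DOPC and dye give 5.5% DOPG, 93.4% DOPC and 1.1% dye.
5. Make batches at 4%, 6% and 9% DOPG. Monitor yield, which tends to fall with less DOPG.
6. Verify composition and DOPG concentration by calibrated LC-MS. As a secondary check, compare zeta potential with extruded standards in the same buffer. Enrichment makes it more negative, but residual Krytox or Mg²⁺ can also shift it.
7. Repeat the dialysis with the batch nearest 15%, and divide bound drug by measured DOPG.

The provisional retentions describe only one formulation, and the compensation remains unproven, so step 6 is essential. Recalibrate after changing lipids, surfactants or droplet size. Where size is negotiable, extrusion is the simpler way to obtain a known composition.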